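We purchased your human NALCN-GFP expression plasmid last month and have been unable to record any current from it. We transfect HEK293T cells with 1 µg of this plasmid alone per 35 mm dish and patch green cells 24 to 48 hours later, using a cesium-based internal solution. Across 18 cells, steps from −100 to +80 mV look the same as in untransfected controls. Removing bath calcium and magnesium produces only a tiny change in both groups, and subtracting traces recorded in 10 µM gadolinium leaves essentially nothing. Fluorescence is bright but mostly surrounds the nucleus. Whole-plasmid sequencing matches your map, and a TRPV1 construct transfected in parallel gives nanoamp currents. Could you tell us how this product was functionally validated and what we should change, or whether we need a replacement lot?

The likeliest problem is that NALCN was expressed alone. Robust currents in HEK293T cells generally require UNC79, UNC80 and FAM155A. Perinuclear fluorescence fits poor trafficking, and your sequencing and TRPV1 results make a replacement lot unlikely to help.

Cotransfect all four plasmids, starting with equal masses totaling 2 to 3 µg per dish, and record at 24 to 48 hours. Keep the cesium internal, hold at 0 mV and disable P/N leak subtraction. Current should grow with divalent removal and fall with gadolinium or NMDG substitution for sodium. If it remains absent, try untagged NALCN to check for GFP interference.

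I can't confirm how this construct was functionally validated, so request the lot's quality control record, specifying any electrophysiology and subunits used.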